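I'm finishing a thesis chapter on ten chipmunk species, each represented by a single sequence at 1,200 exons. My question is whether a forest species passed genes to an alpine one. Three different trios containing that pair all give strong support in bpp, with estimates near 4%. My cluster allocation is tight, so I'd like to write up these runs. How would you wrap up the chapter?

Spend your remaining allocation on larger sets. With single sequences, support for 4% can appear or vanish depending on the species and other gene flow included, even when trios agree.

Start all ten species now, on a fixed tree, using random halves of the loci. Identify major gene flow elsewhere, and add sets of about five containing those lineages. Fit both sizes with and without those events. Claim introgression only if Bayes factors stay above 100 throughout, including with all ten. Report any conflict as unresolved, because neither size is proven right.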